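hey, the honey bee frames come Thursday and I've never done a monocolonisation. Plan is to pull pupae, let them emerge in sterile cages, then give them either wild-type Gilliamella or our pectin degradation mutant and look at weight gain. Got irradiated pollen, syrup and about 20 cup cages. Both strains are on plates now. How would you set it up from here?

I'd run three groups, wild type, mutant and uninoculated, with six cages each and 20 to 25 bees per cage. The cage is your replicate, and the uninoculated bees show whether colonisation affects weight at all. Restreak both strains now on heart infusion or Columbia agar with 5% sheep blood, at 35 to 37°C in 5% CO2, and again about two days before inoculation.

On Thursday, use sterile forceps to pull dark-eyed pupae whose bodies are starting to colour, taking about 50% extra. Skip damaged pupae and any bees already chewing out, since those pick up bacteria from the comb. Hold them on sterile paper at 34 to 35°C and about 70% humidity, with syrup available. Most should emerge within two or three days. Spread source colonies and emergence dates evenly across groups.

When the bees are about a day old, chill them briefly, paint-mark them and weigh them individually. Scrape each strain into PBS, adjust to OD600 1, mix 1:1 with syrup just before use, and plate dilutions to check the dose. Starve the bees for two to three hours and feed each 5 µL, giving controls the same mix without bacteria. If hand feeding is too slow, put about 1 mL on each cage's pollen, which is easier but gives less even doses.

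Keep them at about 32 to 34°C with filter-sterilised 50% sucrose and equal, weighed portions of pollen, which is your pectin source. Handle controls first, change gloves between groups, and use separate trays. Remove dead bees daily, and reweigh on days 3, 7 and 10 at the same hour.

At the end, plate hindguts from three or four bees per cage, and check controls by 16S qPCR too. A mutant that colonises poorly could otherwise pass for a pectin effect. Weigh the gut and the remaining body separately, because caged bees rarely defecate and retained pollen can look like growth.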